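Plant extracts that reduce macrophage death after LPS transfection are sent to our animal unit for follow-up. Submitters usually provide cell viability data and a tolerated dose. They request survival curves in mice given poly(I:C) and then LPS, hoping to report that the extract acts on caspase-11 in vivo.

1. Include primed *Tlr4*−/− mice in the pilot. Despite priming, moderate challenges can require TLR4, letting extracts that block it pass.
2. Find the lowest LPS dose that reliably brings them to humane endpoints. Begin near 25 mg/kg in PBS and verify locally, because that value reflects one colony.
3. Confirm that *Casp11*−/− mice keep an advantage, but expect to lose roughly three quarters. Easing the dose to save more risks restoring TLR4 dependence.
4. Require the extract to protect *Tlr4*−/− mice too, since receptor blockade cannot explain that benefit.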